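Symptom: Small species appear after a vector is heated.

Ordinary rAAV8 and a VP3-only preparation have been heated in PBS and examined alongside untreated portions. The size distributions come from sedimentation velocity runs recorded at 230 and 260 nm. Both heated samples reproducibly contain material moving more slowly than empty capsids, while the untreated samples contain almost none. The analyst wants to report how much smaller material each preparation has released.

Interpretation: False fragment counts in mass photometry accompany capsids binding to and leaving bare glass, so differences in sticking can masquerade as differences in damage. These distributions were measured by sedimentation in solution, where no glass landings are counted. The slower material can therefore be read as real.

Action: Check the fit residuals as usual, integrate the slow region, and compare it with each untreated control at matched loading. Use the two wavelengths to help distinguish DNA from protein, and report the increase as a share of the starting absorbance.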